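If you destroyed serotonin fibres in a rat's orbitofrontal cortex, you would naturally assume that you could confirm the damage whenever behavioural testing ended. But in about three months serotonin can be back to normal, probably because the fibres regrow. Your assay would condemn an operation that worked.

A microbiologist can be caught out in days. To identify the precursor of a brown bacterial pigment, why not take the darkest culture? Because that precursor can peak at the first hint of colour and then disappear, probably by oxidation. Both investigators arrive when the thing they came to measure is over.

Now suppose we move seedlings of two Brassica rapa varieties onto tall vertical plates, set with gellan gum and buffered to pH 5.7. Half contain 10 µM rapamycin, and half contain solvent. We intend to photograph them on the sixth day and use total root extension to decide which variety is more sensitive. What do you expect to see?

Notice that we, too, set something going and walk away. Whatever reverses in our absence will be poorly represented when we return. Slow root growth is our serotonin deficit, or our fleeting precursor, and the photograph is our belated assay. I would suspect a small apparent effect in both varieties, even if they really differ.

We do have one advantage. The rat work needs extra animals for an early look, whereas we can follow the same root throughout.

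And we have reason to. In Arabidopsis on solid medium, inhibition by 10 µM rapamycin can end after one or two days, possibly because the drug precipitates. Whether that holds for this species and gel needs testing. So mark the tips at transfer and each day afterwards. Divide every day's growth by what that variety's solvent controls grew on that day. A steady ratio would justify the total. If the ratio rises towards one, compare the varieties over the same early interval, while they are still inhibited.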